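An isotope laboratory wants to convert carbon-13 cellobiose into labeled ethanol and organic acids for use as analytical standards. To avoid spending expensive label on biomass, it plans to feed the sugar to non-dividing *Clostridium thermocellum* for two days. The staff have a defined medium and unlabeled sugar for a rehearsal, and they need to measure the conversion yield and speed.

Products accumulate only while catabolism works, so growth arrest must spare it. Nitrogen removal stalls fermentation after about a day, stranding roughly half the sugar. Therefore retain urea, omit sodium sulfate and reduce cysteine to 0.01 g/L. Begin measuring once sulfur shortage halts growth, about one doubling later.

Cellobiose that is merely split releases two glucose molecules. Hence moles fermented equal moles consumed minus half the moles of glucose released. Base yields and rates on this, treating each interval separately because activity declines. Evidence is limited, so verify sustained conversion during the rehearsal.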